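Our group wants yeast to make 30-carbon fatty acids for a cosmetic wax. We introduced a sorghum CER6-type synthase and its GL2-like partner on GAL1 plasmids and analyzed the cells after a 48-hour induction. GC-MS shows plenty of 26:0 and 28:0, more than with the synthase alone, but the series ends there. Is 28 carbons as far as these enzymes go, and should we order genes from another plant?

Each peak reflects two-carbon additions made under your particular culture conditions, so the last peak need not mark the enzymes' limit. Galactose induction can leave maize pairs one cycle short. Whether sorghum behaves likewise needs testing before you replace the genes.

Switch to GPD promoters, selective glucose medium and 72 hours together, using high-copy plasmids in a wild-type diploid at 30°C. Check sensitivity with a 30:0 standard, and look for longer products absent from empty-vector and both single-gene cultures. Try a second diploid before accepting either outcome.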